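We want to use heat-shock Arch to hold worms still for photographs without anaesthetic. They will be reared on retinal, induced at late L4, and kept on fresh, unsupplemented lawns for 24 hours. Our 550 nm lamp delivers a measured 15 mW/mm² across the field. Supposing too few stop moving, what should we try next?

Most people would blame the lamp, but your intensity is enough to stop nearly all worms with working Arch.

I would look at the gap between providing a helper molecule and making the protein that needs it. A helper that doesn't linger can be gone before there is anything to bind it. Your worms' spare retinal probably becomes insufficient about 6 hours after they leave it, whereas Arch needs about 12 to reach full effect. Expect essentially none to stop, which could lead you to abandon a usable strain.

Feed retinal when the protein is there to receive it. Move those same worms onto bacteria containing 500 µM retinal, wait at least 3 hours in the dark, and illuminate again. Existing Arch loads in that time, and most should now stop. For later batches, use retinal plates from the heat shock onward and take your photographs 12 to 24 hours after induction.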